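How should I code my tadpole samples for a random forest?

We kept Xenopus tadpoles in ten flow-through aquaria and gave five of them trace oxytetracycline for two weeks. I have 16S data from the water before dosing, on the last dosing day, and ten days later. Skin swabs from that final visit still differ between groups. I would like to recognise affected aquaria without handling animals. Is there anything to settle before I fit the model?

Settle whether that final water is actually different, because the swabs cannot answer that. In fish tanks, water can resemble controls after a week of clean inflow while skin remains altered. If yours behaves similarly, coding both later dates as positive makes half your positive class look normal. The forest may then learn aquarium identity and flag healthy water.

Using training aquaria only, rarefy to equal depth and compute Bray–Curtis distances. For each date, run PERMANOVA against that day's controls, shuffling whole aquaria. Check whether treated-to-control distances exceed both control-to-control and pre-dose distances. With eight training aquaria, R² averages 1/7 by chance alone.

Code baselines and controls as undisturbed. Code the last dosing day as disturbed if it diverges, which needs checking because low doses can take the full fortnight to show. Code the final water as "no detectable disturbance" unless excess divergence persists, and drop it if unclear. Keep treatment history in another column.

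The fish evidence is limited and tadpoles may differ, so see whether scores rise and then fall in held-out aquaria.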